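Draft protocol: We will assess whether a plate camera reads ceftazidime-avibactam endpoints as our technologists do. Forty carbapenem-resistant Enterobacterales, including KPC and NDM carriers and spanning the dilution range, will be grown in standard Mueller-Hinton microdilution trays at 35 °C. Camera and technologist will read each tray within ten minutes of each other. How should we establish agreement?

Comments: Agreement can mislead when two measurements share a limitation. In this broth, scarce zinc might leave an NDM producer looking susceptible to both readers, which would matter if the readings were used to exclude that enzyme.

However, you ask only whether two readers see the same growth in the same wells. Any MIC lowered by the medium is lowered for both, so an ordinary paired comparison answers the question.

1. Include the usual growth, sterility and quality controls.
2. Have the technologist read each tray without seeing the camera's result.
3. Calculate the proportions of pairs that match exactly and within one doubling dilution.
4. Review the images for discordant pairs.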